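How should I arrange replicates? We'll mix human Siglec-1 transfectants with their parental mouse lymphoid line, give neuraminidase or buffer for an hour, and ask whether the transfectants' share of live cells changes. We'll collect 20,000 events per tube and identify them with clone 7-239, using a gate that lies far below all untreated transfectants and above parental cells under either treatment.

Before counting replicates, I'd ask whether the treatment changes how visible your marker is, since uncovering a site can pass for a gain in target. On blots, one antibody detects the lipid carrier ApoE better once its sialic acids are removed, possibly because they cover its site.

A cell's own sialic acids do mask Siglec-1 from 7-239, tightly though it binds. Expect brighter staining after digestion, which would call for the less affected 7D2 if you wanted receptor abundance.

You are counting cells, though, and your transfectants already clear the gate while masked. Making them brighter adds no positives. Keep 7-239, prepare independent mixtures on three or four days to start with, and split each between enzyme and buffer. Analyse the paired differences in percentage positive, with each mixture as one replicate.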